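## Beam breaks can miss sleep differences

Activity cages are often used to estimate mouse sleep by scoring 40 seconds or more without an infrared beam break as sleep. That rule is validated in healthy lean mice. In diet-induced obese mice, it fails to recover the extra one to two hours of daily sleep established by EEG, even when raw counts clearly show lower activity. Cutoffs of 20, 30 or 50 seconds also fail. Reading a null result from beam scoring as equal sleep is therefore unsafe.

Activity and sleep also diverge after a diet switch: recent weight gain is associated with less wake time without a matching change in activity, though this contrast rests on separate cohorts housed differently.

## What to measure

Record beam breaks for three days in 10-second bins, after a week of acclimation to single housing. Report the counts as locomotor activity per two hours, per light and dark phase, and per 24 hours. Obese mice show their lower activity in the dark phase.

Measure sleep with EEG/EMG, the reference method, which distinguishes a sleeping mouse from one that is motionless but awake. Include chow-fed controls in the same housing.

## Possible explanations

The cause of the mismatch is unknown. Wider mice may break beams with less movement, or diet may affect sleep separately from activity. Alternatively, sparse beam cages may change sleep itself, leaving no excess to detect, since the EEG benchmark comes from other animals. EEG measures sleep correctly whichever explanation holds.

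## Checking a different setup

Record EEG and beams together in lean and obese mice, confirming normal weight gain, because tethered mice in sparse beam cages gain poorly on high-fat diet, going by bench experience rather than a comparison. Use beam scoring only if EEG shows excess sleep and the beams recover a similar amount.

## Where this applies

The scoring failure is established in single-housed male C57BL/6J mice after 8–10 weeks on a 45% fat diet, with one x/y infrared beam system. Females, other strains, genetic obesity, other sensors, longer cutoffs and scoring just after a diet switch are untested, so treat inactivity-based sleep estimates there as unvalidated. The 40-second rule remains supported in healthy lean mice, and raw counts remain useful for comparing activity.

When comparing obese and lean mice, report beam breaks as locomotor activity and measure sleep by EEG.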